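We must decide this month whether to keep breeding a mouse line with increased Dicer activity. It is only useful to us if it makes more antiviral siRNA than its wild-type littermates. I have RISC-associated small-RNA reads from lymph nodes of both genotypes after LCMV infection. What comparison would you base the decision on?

Most people would compare all 21–23-nt viral reads. However, largely Dicer-independent fragments from LCMV 5′ ends survive RISC purification and spill upward from 20 nt, potentially hiding or mimicking a genotype difference.

Use local alignment, counting up to three soft-clipped bases in each length. Separate reads that begin at a terminus with a non-templated G, but retain other terminal reads, which include likely siRNAs. Compare genotypes per million miRNA reads with and without that class, because its contribution is uncertain. Look for an increase that survives exclusion and peaks near 22 nt on both strands.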